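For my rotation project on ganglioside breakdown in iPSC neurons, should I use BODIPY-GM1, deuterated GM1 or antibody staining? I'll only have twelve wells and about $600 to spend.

I'd use BODIPY-GM1 with TLC, provided you can borrow a fluorescence scanner. It shows breakdown products directly, and one small vial should fit your budget, though check the price first.

Practice on a spare cell line, then try 1 µM overnight. Use three wells each for 0, 24 and 72 hours of chase, and three for a 24-hour chase with a lysosomal inhibitor such as bafilomycin. Save the medium, and use a single-phase extraction, since GM1 enters the aqueous layer of a Folch.

Deuterated GM1 behaves more naturally and is better if a collaborator will run the LC-MS free, but core fees could swallow your $600. Antibody staining shows where GM1 accumulates, so choose it only if location matters more than turnover.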